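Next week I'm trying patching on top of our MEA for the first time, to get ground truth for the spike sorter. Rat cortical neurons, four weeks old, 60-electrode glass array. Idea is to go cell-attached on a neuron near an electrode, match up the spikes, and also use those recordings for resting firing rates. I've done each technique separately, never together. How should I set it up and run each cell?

I'd use loose cell-attached recording with 4 to 6 MΩ pipettes filled with bath solution, because leaking potassium internal would alter the rates you want. An inverted microscope gives the easiest access.

Rehearse with a saline-filled array to check pipette clearance and noise, grounding both amplifiers at one point. Sample at 20 kHz or more and send shared TTL pulses throughout to correct clock drift. Perfuse at about 1 mL/min and 35 °C, since a warm, open well evaporates quickly. If perfusion is noisy, use HEPES saline and exchange it between cells.

Let the culture settle for 15 to 20 minutes, then record a five-minute MEA baseline. Choose a soma within about 30 µm of an electrode showing clear units. Approach with minimal pressure, avoiding the array surface, and seal to 20 to 100 MΩ. Record in voltage clamp with zero holding current for 20 to 30 minutes, aiming for several hundred spikes, then withdraw and repeat the baseline.

Average the MEA signal around the patch spikes to confirm the electrode sees your cell. Sort blind, then count misses and false positives using a window of about 1 ms.

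For resting rates, skip the ten minutes after your latest seal or failed attempt. Even a bath-filled pipette can mechanically trigger a calcium wave that leaves nearby neurons more excitable for minutes. Recovery may differ with loose seals at 35 °C, so bin rates by minute to check they have settled. Keep cells whose unit then fires much as it did before patching, and count silent cells too. Picking active electrodes biases rates upward. Early spikes and cells excited by the pipette still serve for testing the sorter.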